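Dear student,

HepG2 liver cancer cells contain almost no RNA for NSD1, an enzyme that most cells make. Someone who tries to silence it there will probably get only noise and off-target changes, and may decide that the enzyme is redundant, when there was hardly any to remove.

Similarly, mice bought for a slow retinal disease can carry a second mutation that routine genotyping misses. Offspring with two copies lose their photoreceptors rapidly, and the intended mutation gets the blame. In both cases, a trusted stock has an unexamined property that passes for a result. That brings me to your plan.

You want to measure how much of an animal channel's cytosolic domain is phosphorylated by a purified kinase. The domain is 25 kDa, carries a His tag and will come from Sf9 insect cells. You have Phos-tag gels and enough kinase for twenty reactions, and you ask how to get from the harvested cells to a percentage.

Sf9 is your trusted stock, and its own kinases could add to your signal as the hidden mutation adds to the retinal damage. Your percentage would then be too high. Unlike the mouse breeder, though, you needn't replace the stock, because phosphate can be taken off afterwards.

Even E. coli can deliver a substrate already phosphorylated, probably by its own enzymes and with no kinase domain in the construct. For your protein this is a suspicion, which you can test by running it with and without phosphatase on Phos-tag and ordinary gels. Existing phosphate should give a phosphatase-sensitive slow band on Phos-tag alone.

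If it does, and your kinase needs no priming phosphate, treat the batch with untagged alkaline phosphatase, choosing dose and time in a pilot. Repurify on Ni-NTA, dialyse into kinase buffer without phosphate or EDTA, and recheck. Report the final shifted percentage minus that of a reaction stopped at time zero.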